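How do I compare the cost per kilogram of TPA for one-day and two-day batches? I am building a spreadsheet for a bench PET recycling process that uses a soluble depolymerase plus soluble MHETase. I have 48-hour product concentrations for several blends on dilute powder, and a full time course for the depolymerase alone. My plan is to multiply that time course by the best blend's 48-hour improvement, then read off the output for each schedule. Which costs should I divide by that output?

Fix the output estimate first, because that multiplier may point the wrong way at 24 hours. Free MHETase can impede the depolymerase immediately, even in small amounts. Its benefit comes later, when MHET would otherwise have reached inhibitory levels. Your best two-day blend could digest less plastic on day one than the depolymerase alone, while your spreadsheet credits it with a gain.

1. Measure each schedule directly. At fixed depolymerase loading and the solids level you are costing, run MHETase-to-depolymerase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Collect samples at 12, 24, 36 and 48 hours, extending if the curves are still approaching each other.

2. Compute conversion X as 192.2 g/mol times the combined moles of TPA, MHET and BHET, over the initial PET mass. Purity P is the TPA mole fraction of those products, and TPA yield is X × P.

3. Replace your single multiplier with a table of X(dose, time) / X(no MHETase, same time). Entries below one mark a net loss of depolymerization, however pure the product.

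4. Cost every dose and harvest time separately. TPA mass is PET mass × X × P × 166.1/192.2, before recovery losses. Divide the cost of feed, enzymes, reactor time and purification by the recovered mass. Better purity might justify slower digestion, but the model needs both terms to tell you.

5. Confirm each schedule's preferred dose with a new ratio series.

6. Check the explanation. Use catalytically dead MHETase to measure interference. Add realistic amounts of MHET to depolymerase-only reactions to measure inhibition, deducting the addition from the products.

Reports on these mixtures disagree, so let your own table establish whether and when a crossover occurs. Remeasure before projecting to high solids, where more MHET accumulates and both the timing and the best ratio may change.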